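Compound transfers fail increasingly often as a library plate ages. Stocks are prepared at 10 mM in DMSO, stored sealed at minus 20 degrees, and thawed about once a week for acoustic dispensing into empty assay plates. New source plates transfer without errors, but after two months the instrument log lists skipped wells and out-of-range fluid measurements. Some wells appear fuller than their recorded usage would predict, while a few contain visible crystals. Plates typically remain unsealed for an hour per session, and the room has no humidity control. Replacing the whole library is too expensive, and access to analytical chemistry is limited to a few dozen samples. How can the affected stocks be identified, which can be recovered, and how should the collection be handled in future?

The likeliest cause is water absorbed by the DMSO, which swells the wells, pushes the fluid outside the dispenser's calibration and precipitates compounds. Freezing and thawing makes this worse.

Survey every plate acoustically for volume and, if supported, DMSO content. Compare the results with usage records and inspect for crystals, then sort the wells:

- Clear wells above roughly 90% DMSO that transfer normally can stay in use.
- Clear but wetter wells are often recoverable with a suitable calibration or a measured addition of dry DMSO. Correct the recorded concentration.
- Wells with crystals need sealed warming to 30 to 37 degrees, mixing or sonication, and perhaps dilution to 2 to 5 mM. Replace those that stay cloudy.

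Spend about 30 quantitative LC-UV/MS analyses across these groups, including fresh references, because successful transfer proves neither concentration nor integrity. If a group fails, replace its most important compounds first. Also recheck past screens, where skipped wells may have become false negatives.

In future, split stocks into frozen masters and small working plates retired after about four sessions. Warm and spin plates before unsealing, reseal with foil within minutes, and keep the current working plate under dry nitrogen or in a desiccator. Dispensing several weeks of assay plates in one session, then sealing and freezing them, cuts exposure further.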